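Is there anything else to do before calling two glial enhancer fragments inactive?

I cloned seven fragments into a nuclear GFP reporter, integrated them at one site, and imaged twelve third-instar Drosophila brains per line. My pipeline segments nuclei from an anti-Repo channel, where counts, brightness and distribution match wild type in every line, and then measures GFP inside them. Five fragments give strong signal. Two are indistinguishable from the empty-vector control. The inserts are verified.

You can go ahead and report those two as having no detectable glial activity in the third-instar brain.

The time to hesitate is when a line is dark and nothing else shows that its target cells are still there. Missing or respecified glia could make a functional fragment appear silent, even with a verified insert and positive lines at the same site. That situation calls for an independent cell marker, and the result is inconclusive if the marker has gone too.

Your measurements, however, are made inside Repo-positive nuclei, and the Repo pattern is normal in both negative lines. Repo is an endogenous glial marker that does not rely on your reporter, so you have already shown that the cells are present and recognizably glial. No further staining is needed.

Report five of seven fragments as active, show the per-brain values beside the empty vector, and write, "GFP did not exceed background in Repo-positive nuclei in twelve brains per line" for the other two. Limit the claim to the tissue and stage you examined.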